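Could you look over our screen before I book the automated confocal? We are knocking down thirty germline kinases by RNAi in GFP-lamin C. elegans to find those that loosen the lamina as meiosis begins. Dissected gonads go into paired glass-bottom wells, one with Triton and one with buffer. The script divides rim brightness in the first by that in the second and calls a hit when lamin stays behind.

Call hits from the buffer wells too, using lamin's inward shift as a primary score. Knockdowns can leave enough phosphorylation for normal Triton removal while disrupting that shift, so your script could discard real contributors.

In one equatorial plane per nucleus, compute (rim − background)/(interior − background). Divide each gonad's transition-zone mean by its mitotic mean. Control RNAi should fall below 1. Retest knockdowns that rise toward 1, however well they extract, treating gonads as replicates.

This score is only lightly validated, so pilot it with control and CHK-2-deficient worms to set sample sizes.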